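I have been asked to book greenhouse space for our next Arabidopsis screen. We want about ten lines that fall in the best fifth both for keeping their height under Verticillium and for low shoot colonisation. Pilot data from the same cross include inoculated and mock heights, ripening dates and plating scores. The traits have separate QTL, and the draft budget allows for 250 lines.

That budget comes from multiplying a fifth by a fifth, which assumes independence. Separate QTL don't give me that if both traits follow development time. Slow lines can be both more stunted and less colonised, which would set our two goals against each other.

So I'll start with the pilot. For each line I need days to maturity in mock plants (D), inoculated height divided by mock height (H), and colonisation at a matched stage (C). The correlation expected through development is r(H,D) × r(C,D), which I'll check against the observed r(H,C).

Two moderately negative correlations would give about +0.3, with the healthiest-looking lines tending to hold more fungus. That sounds mild, but for roughly normal traits it cuts the qualifying share from 4% to about 2%. I would need around 500 lines.

Our cross may differ, so I'll simulate trait pairs using our own correlation, count the fraction passing both cutoffs, and divide ten by it. I'll also budget to plate every line, since discarding stunted ones first could lose our least colonised material.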